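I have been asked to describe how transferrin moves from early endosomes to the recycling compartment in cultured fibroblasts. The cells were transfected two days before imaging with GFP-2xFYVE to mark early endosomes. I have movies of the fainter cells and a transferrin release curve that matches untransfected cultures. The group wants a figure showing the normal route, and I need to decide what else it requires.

My first concern is the marker. It binds PI3P, which early endosomes need to supply the pericentriolar Rab11a compartment. By sequestering that lipid, it can act like a Vps34 inhibitor and eliminate the compartment I am supposed to show. The curve cannot reassure me, because transferrin still leaves on time, apparently straight from early endosomes. Faint cells can lose central transferrin accumulation too.

I therefore need to see where things are.

1. I will compare expressing cells with untransfected neighbours, GFP alone and the non-binding double C215S probe. All three controls should keep a central Rab11a cluster.
2. I will load labelled transferrin for 45 minutes, fix, and stain Rab11a, Rab5 and γ-tubulin across matched coverslips, measuring release in parallel.
3. I will collect confocal stacks, since the cluster sits under the nucleus in about a fifth of normal cells.
4. I will draw a juxtanuclear zone, a 90-degree sector facing the centrosome and extending half a nuclear diameter, plus a subnuclear zone and the remaining periphery. Each zone's share is its background-corrected Rab11a divided by the cell total. Normally about half is juxtanuclear.
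5. I will calculate three-dimensional Manders overlap of transferrin with Rab11a and Rab5, then plot shares and overlaps against GFP intensity to see whether any level matches the controls. Affected cells should have scattered Rab11a, with transferrin in enlarged Rab5 endosomes.
6. To confirm PI3P dependence, I will give untransfected cells 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should disperse, returning about 30 minutes after washout.

The probe evidence is mainly qualitative, from Balb 3T3 cells after about two days of expression, so these checks must decide the matter for our line. For the figure itself, I will use probe-free cells stained for endogenous EEA1 after fixation.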